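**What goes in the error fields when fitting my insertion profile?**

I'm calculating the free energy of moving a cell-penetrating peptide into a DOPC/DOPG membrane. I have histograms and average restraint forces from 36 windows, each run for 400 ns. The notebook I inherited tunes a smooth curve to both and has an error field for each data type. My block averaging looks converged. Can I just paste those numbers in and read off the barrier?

**Best answer:** If the notebook learns a Gaussian process kernel, turn those fields into free parameters. Give all histogram free energies one variance, σf², and all mean forces another, σd². Put broad priors on their logarithms and sample them jointly with the kernel's amplitude and length scale.

Even perfectly converged block averages say nothing about how badly the kernel fits. Paste them in, and the model may explain every leftover bump by driving its length scale toward zero, wrecking your barrier. Let the priors reach well above your block estimates, because the noise must cover that mismatch too.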